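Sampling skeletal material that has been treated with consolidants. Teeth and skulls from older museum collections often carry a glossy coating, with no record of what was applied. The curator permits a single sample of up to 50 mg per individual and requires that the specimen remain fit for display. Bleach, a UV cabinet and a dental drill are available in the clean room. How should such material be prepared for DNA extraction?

Assume the coating contains both inhibitors and foreign DNA, and sample beneath it mechanically. Animal glue, shellac and synthetic resins can look alike, and bleach and UV will not reliably decontaminate through them.

I would choose a tooth that lifts from its socket, since the root is often uncoated and the hole will be hidden. Petrous bone usually yields more DNA, but needs the curator's agreement to drill the skull base.

- Photograph the specimen and inspect it under a long-wave UV torch, as many coatings fluoresce.
- Remove any coating from a small window with a scalpel or burr, then change tools. Preserve uncoated cementum, which is rich in DNA.
- Wipe the window with 0.5% sodium hypochlorite, then DNA-free water. Dry it and give it about ten minutes of UV, masking display surfaces.
- Drill at low speed, discard the first powder and collect 30 to 50 mg, counting discards against your allowance.
- Predigest half in EDTA and proteinase K for 15 to 30 minutes, then digest overnight in fresh buffer and purify with a short-fragment silica method, alongside blanks. Reserve the other half.

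If resin has penetrated, wash the powder in acetone and dry it fully before digestion. Animal glue responds better to lukewarm water. Try two or three specimens first, checking for inhibition with a spiked qPCR and repurifying if necessary.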